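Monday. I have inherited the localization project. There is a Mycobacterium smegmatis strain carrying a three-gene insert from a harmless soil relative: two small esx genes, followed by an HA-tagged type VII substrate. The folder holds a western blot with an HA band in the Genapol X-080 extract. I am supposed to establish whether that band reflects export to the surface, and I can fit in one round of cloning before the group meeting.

I need a strain that makes the protein but leaves the extract empty. My reflex is to mutate the motif tyrosine. However, that can stop release into the medium without weakening the Genapol band, and I would then mistake real signal for background. Changing both conserved residues is an unproven fix.

This insert has its own esx pair, so I will delete both genes, which can remove both signals. The promoter stays, as do the substrate's ribosome-binding site, coding region, motif and tag.

The evidence covers only one substrate, so I must validate mine. I will blot whole cells, supernatant, extract and extracted pellet from both strains, probing HA, a lysis marker and a native surface protein. I want clear cellular HA, though not necessarily a buildup, and none in the extract or supernatant.

If the extract band survives, chromosomal esx copies, pair-independent export or nonspecific extraction could explain it, and I will try a secretion system mutant. I will also stain intact cells before claiming exposure.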